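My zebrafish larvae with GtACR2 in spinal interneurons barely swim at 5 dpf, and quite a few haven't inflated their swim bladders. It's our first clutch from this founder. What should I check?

Check their light exposure first. GtACR2 is sensitive enough that incubator, room or microscope light can inhibit neurons, and fish need no added retinal. Larvae must swim to the surface to inflate their bladders, so unintended silencing could explain both problems.

Put some in darkness for an hour, then film under infrared and test tap responses alongside opsin-negative siblings. Compare those with inflated bladders separately, since uninflated larvae swim poorly anyway.

- If the positives improve, light is the cause. Raise the next clutch in darkness and handle it under dim red light. Do this even without immediate recovery, since earlier silencing may have lasting effects.
- If negatives are also affected, suspect husbandry or clutch quality. Keep about 50 per 90 mm dish at 28.5°C in shallow, fresh E3, remove surface film, and repeat the cross.
- If only positives are affected even after dark rearing, suspect excessive expression or an insertion effect. See whether the brightest are worst, and check for expression in muscle or motor neurons. Outcross and keep dimmer carriers, or use another founder.

For the next clutch, split siblings between darkness and normal lighting, and score swimming before fluorescence sorting, because GFP excitation light strongly activates GtACR2. Oedema or curved bodies would point towards a developmental problem. I wouldn't discard the founder over one clutch.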